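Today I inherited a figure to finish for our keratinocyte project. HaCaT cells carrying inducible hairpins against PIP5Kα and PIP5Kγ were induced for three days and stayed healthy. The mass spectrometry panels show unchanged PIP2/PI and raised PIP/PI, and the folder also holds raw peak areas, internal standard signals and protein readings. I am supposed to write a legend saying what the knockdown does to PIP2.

Both panels divide by PI, and nobody has plotted PI itself. It can fall after double knockdown, though how commonly is unclear. That would mask PIP2 loss and make constant PIP look elevated. I'll plot PI over its standard for matched cultures, using protein to gauge input, and trust the panels only if the confidence interval excludes a shift that matters. Failing that, I'll use standard-corrected PIP2 per unit protein. If that proves too imprecise, my legend will say "undetermined," and I'll propose a 30-minute pan-PIP5K inhibitor series with PI remeasured.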